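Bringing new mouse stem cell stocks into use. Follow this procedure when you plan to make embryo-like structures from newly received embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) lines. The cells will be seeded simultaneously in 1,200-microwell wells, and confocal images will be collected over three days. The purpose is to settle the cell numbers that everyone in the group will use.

1. Seed 6,000 XEN, 6,500 ES and 17,000 TS cells per well. Five XEN cells per microwell usually suffice for coverage, whereas an excess can encase ES and block its contact with TS.

2. Seed matching wells with 12,000 XEN. The effect is not consistent across labs and its threshold is uncertain, so each set of lines needs checking.

3. Fix on days 1 and 3, and stain Oct4 (ES), Tfap2c (TS) and Gata4 (XEN). Both days matter because XEN normally reaches TS late.

4. Score about 100 structures per dose and day, across each of three repeats, for TS exclusion, coat closure and correct form. Require one ES and one TS compartment in contact within a XEN monolayer, since a closed coat might hold only ES.

5. Adopt 6,000 if 12,000 consistently raises exclusion, trying intermediate doses if day 3 coats remain open. Otherwise, adopt 12,000 only if it consistently produces more correct structures.

6. Record the chosen dose, and use it until ES number or cell size changes, at which point repeat the comparison.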